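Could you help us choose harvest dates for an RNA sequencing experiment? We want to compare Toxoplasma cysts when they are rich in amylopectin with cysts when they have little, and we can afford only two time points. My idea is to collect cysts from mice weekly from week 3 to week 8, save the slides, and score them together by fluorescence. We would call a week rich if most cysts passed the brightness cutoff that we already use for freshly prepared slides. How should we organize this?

Put each week's slides through 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes, and save them in PBS at 4 °C. Your sequencing dates depend on this step.

The tempting alternative is to fix and bank them in −20 °C methanol to prevent leaching. Insoluble amylopectin needs no such protection, and that treatment mutes periodic acid–Schiff fluorescence. The curve would keep its general shape, but a truly rich week could miss your cutoff. Nobody has a dependable figure for the loss, so you couldn't simply scale it back.

1. Confirm that your cutoff was set on paraformaldehyde-fixed cysts, and reset it if it wasn't.
2. Test one preparation after minimal storage and after five weeks. Stability in PBS is unproven, and your earliest samples will wait longest.
3. Stain all weeks together, including an amyloglucosidase-digested slide, which should be much darker than its undigested control.
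4. Photograph roughly 30 random cysts per week at a shared exposure without saturation.
5. Choose the weeks with the highest and lowest passing fractions, checking that the highest meets your definition of rich. Collect separate, unstained cysts for RNA.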